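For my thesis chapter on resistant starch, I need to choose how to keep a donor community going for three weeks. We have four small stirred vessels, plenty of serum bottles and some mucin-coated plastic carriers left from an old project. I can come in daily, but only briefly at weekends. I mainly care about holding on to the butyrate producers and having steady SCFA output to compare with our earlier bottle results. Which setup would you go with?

I'd use the four stirred vessels with one daily draw and fill, plus the mucin carriers. That suits short weekend visits, and the carriers help retain attached butyrate producers such as Roseburia.

Start with about 200 mL per vessel, inoculated to 1 to 2% fresh stool, at 37°C with gentle stirring under nitrogen and CO2. After a day in batch, replace half daily with reduced medium, using your earlier recipe with about 5 g/L resistant starch. Keep the pH around 6.0 to 6.5, which favours butyrate, using automatic control or stronger buffering. Run two vessels with the starch and two as controls.

Recoat the old carriers with fresh mucin agar, hang them in mesh, and swap half every two or three days under gas, avoiding weekends. Prepare weekend feeds on Friday, and weigh the starch per dose because it settles.

Sample just before each feed. Allow 10 to 14 days to stabilise, looking for SCFAs within about 10% over three days, and save pellets to check the butyrate producers. Correct daily production for carryover. For the closest comparison with your earlier results, use week three culture to inoculate your original bottle assay.

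If the vessels won't stay anaerobic, or you need several donors, use serum bottles with carriers and the same feeding schedule, accepting larger pH swings.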